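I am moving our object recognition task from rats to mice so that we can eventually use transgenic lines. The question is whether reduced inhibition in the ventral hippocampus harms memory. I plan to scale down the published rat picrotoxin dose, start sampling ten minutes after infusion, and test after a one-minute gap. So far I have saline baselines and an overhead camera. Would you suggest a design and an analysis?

Spend your first animals on finding a tolerable dose, because the one you are scaling from is not reliably subconvulsive. In rats, 150 ng per side ventrally can bring on seizure signs in most animals and reduce sampling without any aversive stress. The same can happen at 100 ng. Either effect could make a mouse appear forgetful. This evidence comes from male rats of one strain, and other laboratories' findings are mixed, so check it in your mice.

1. Pilot low doses at your actual coordinates and go lower if signs appear. Good tolerance dorsally does not establish it ventrally.
2. Observe each mouse from infusion to the end of testing, adding a side camera. Note shakes, facial twitching, wild running, clonic movements and loss of posture. Onset in rats is 5–30 minutes, which spans your task. You would need electrophysiology to exclude nonconvulsive events.
3. Decide now to exclude convulsing animals and those exploring for under 5 seconds in either phase. Publish signs for all infused mice, and plot performance against the milder ones.
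4. Test whether treatment changes sample exploration or line crossings. The rough rat guideline of 30 seconds of sampling never excuses a difference between treatments.
5. Compute (novel − familiar)/(novel + familiar) and test drug against saline. Follow with the treatment-by-object interaction on raw seconds and separate comparisons for each object. Increased familiar time points toward forgetting, while decreased novel time could mean that novelty is processed differently.
6. Add muscimol in counterbalanced order, piloting it for nonspecific effects. Your gap may still engage the hippocampus, since silencing its dorsal part can impair rats at one minute. A ventral deficit with picrotoxin but not muscimol would suggest disturbance of connected areas.

A memory claim is strongest if mice that sample normally and show no signs are still impaired. Otherwise, describe reduced novelty preference and state what accompanied it.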